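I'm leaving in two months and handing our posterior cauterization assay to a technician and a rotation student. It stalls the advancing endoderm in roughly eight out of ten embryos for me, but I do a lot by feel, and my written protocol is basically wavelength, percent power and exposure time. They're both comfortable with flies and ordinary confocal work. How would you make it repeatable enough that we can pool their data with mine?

I'd spend the time turning your feel into measurable criteria, then have both of them match your results side by side before you leave.

1. In week one, record the screen while you narrate ten or so embryos, including rejects. Have the technician write the protocol, since they'll notice steps you skip and will be there longest.
2. Define each judgment with pictures of right and wrong. Cover stage, orientation, drying, compression, and burn position and size. Above all, specify focal depth. Aim where the cells meet the vitelline membrane so the two bond, refocusing as the egg curves. Burns just 2 to 5 microns below the tissue surface can hold at first and then detach. That margin may differ at the posterior, so log depth and check that anchors last.
3. Record power in milliwatts after the objective, because the same percentage drifts in output. Save the objective, zoom, dwell time and passes, and recheck power weekly and after servicing.
4. Score the burn separately from the result. A valid anchor stays attached for the whole observation window without leakage, while a stall is endoderm advance below a threshold set from your existing movies. Excluding embryos just because they didn't stall would build in the answer.
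5. In weeks two to four, take turns on shared slides and have them choose the embryo and focal plane before you comment. For slipping, check depth and then dose. For wounds, check dose and compression.
6. In weeks five and six, have each of you do about 20 embryos unaided over at least three shared days, plus unburned and off-target burn controls. Set the pass mark beforehand, say 14 stalls out of 20. That only catches large differences, so also compare endoderm displacement and scar size, scored blind.
7. Keep the last two weeks for them to run it without you and fix gaps in the protocol.

Pool if the controls and effect sizes agree within your own day-to-day spread, keeping operator and day in the analysis and having everyone run every condition. Rescore your old movies by the same rules. If they differ, report them as a separate cohort.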